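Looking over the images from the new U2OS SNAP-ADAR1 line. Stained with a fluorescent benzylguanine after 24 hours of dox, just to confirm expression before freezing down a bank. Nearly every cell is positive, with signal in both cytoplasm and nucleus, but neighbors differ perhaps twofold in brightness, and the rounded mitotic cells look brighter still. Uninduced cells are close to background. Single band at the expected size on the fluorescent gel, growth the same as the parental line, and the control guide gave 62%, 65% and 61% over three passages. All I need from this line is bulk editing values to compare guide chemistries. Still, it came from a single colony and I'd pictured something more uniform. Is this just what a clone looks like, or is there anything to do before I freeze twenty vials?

Yes, that is what a healthy clone looks like, and I'd go ahead and freeze. Twofold differences between neighbors are ordinary for a dox-inducible line, because genetically identical cells still differ in size, cell cycle stage and bursts of transcription. Mitotic cells look brighter because rounding up packs their contents into a smaller, thicker footprint. Signal in both the cytoplasm and nucleus is also reasonable for this construct.

For comparing guide chemistries, your best evidence is the 61 to 65% editing over three passages. Each bulk measurement averages over thousands of cells, so this much variation in brightness won't affect your ranking. Recloning or sorting would cost weeks, and the same spread would probably return.

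The bank only needs the usual care:

- Freeze uninduced cells in log phase at about one million per vial, in complete medium or serum with 10% DMSO. Cool them at roughly 1 °C per minute to minus 80 °C, and move them to liquid nitrogen within a few days.
- Test the culture for mycoplasma if you haven't recently, ideally using spent medium from the flasks you are freezing.
- Reserve about five vials as a master stock and use the other fifteen as working stock, recording the passage number, dox concentration and serum lot.
- Thaw one vial after a week or so and run the control guide, keeping the live culture going until you know the bank recovers well.

Once you start the comparisons, keep dox timing and seeding density fixed, and include the control guide on every plate. It will separate day-to-day transfection differences from real effects of chemistry, and a sustained drop will tell you when to thaw a fresh vial. Test each chemistry at two or three doses as well, since guides that look identical at a saturating dose often separate at a lower one.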